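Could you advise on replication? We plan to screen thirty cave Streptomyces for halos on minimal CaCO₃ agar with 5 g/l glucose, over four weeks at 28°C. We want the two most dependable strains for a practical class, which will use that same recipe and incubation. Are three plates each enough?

All your replicates are well fed, so any ability expressed only in lean conditions would be missed every time. Similarly, glucose-fed liver cancer cells can tolerate compounds that harm them when they must rely on mitochondria.

Glucose can indeed suppress clearing by cave Streptomyces on minimal agar, though it helps on dilute nutrient agar, so a census would need paired plates with and without sugar. But your class will use the glucose recipe. A strain that clears only without sugar would be useless there, and missing it cannot change your choice.

Three plates each is a reasonable start. Keep your medium, inoculate from separate cultures, and pick the two strains with the clearest halos across all three.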